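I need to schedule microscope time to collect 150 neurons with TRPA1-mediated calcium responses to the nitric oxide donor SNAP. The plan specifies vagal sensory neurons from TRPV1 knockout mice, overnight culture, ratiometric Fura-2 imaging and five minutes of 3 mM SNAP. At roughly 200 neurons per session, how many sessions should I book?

Uneven dye loading would worry most people, but the ratio largely corrects for it. My real uncertainty is that the yield assumes a deletion leaves neighbouring functions alone, although they may depend on the missing part. A mutation used to prevent self-association of the viral protein Rev also upsets its nuclear localization, so even undemanding RNA export fails. TRPA1 could be my second casualty, in which case I'd badly underbook, or decide that vagal TRPA1 ignores nitric oxide.

In dorsal root ganglion neurons, TRPV1 deletion can cut slow SNAP responders from about a quarter to 1%. For me that would mean 75 sessions instead of three, perhaps collecting only background. Findings differ by laboratory and agonist, and I can only suspect it in vagal cells.

I'll book just a pilot, measuring counts and amplitudes in knockouts and in wildtype cells given the TRPV1 antagonist BCTC, 1 µM, three minutes before SNAP. Double knockouts will define background. If only the blocked cells clearly exceed it, I'll switch to them, and divide 150 by their responding fraction to get the number to image.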